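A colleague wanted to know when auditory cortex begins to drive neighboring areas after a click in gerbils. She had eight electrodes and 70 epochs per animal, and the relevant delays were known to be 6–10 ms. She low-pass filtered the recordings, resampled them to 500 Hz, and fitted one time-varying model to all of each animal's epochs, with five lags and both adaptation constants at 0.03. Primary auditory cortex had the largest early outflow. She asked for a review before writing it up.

A hasty review would reject this result just because the epochs were fitted together, and would send her to a slower estimator for a question about timing. Joint fitting with a General Linear Kalman Filter becomes unreliable when customary constants, around 0.02, are used at 1000 Hz or more. Many lags are then needed, the coefficients chase noise, and false connections can hide the driver. Fitting epochs individually and averaging their connectivity is the remedy there, at the price of later peaks.

Her model, however, saw antialiased data at 500 Hz. Five lags span 10 ms, which covers the known delays, and 0.03 is a suitable constant for a joint fit at that rate. She should keep the analysis.

Only the ordinary checks remain. She should bootstrap across animals the gap between the expected driver's peak outflow and the runner-up's, confirming that the 95% interval lies above zero. She should also compare latency and targets with known physiology, and see that nearby orders and constants agree. Then she can write it up.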